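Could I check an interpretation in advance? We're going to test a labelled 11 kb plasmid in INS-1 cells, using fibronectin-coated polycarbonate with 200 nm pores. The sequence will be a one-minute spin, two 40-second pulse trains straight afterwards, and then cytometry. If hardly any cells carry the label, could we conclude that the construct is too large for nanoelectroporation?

Consider what that test takes for granted: that a connection is tight as soon as its parts have been pushed together. Where sticking takes longer than the procedure allows, transfer can fail whatever is being transferred, so a negative result says little about the cargo.

Your cells get only moments to attach around the pores. Fibronectin works when cells are cultured on it for hours, but that doesn't vouch for it here. You could get a nearly blank result with a perfectly deliverable plasmid, and redesign it for nothing.

So no, you couldn't blame size. Spinning doesn't cancel differences between surfaces. INS-1 cells pulsed within minutes receive very little plasmid on polycarbonate, whether bare, PVP-coated or, as far as the limited evidence goes, fibronectin-coated. A thin alumina layer raises uptake sharply, and faster adhesion with better sealing is the probable reason.

Have about 12 nm of alumina put on by atomic layer deposition at 90 °C. On those membranes, test your construct alongside a small, comparably labelled plasmid, at the same delay, and measure both immediately. Size becomes a reasonable suspect only if the small one enters and yours doesn't.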